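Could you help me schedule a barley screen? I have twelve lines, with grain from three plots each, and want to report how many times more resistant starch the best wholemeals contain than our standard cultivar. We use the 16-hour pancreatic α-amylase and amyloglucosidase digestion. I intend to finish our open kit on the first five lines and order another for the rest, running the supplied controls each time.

Avoid dividing the lines between kits that way. In wheat wholemeal, a different α-amylase lot can give up to about double the reading, possibly more, with little movement in controls or purified starch. The evidence is narrow and does not cover barley, so build a check into your screen.

1. Reserve enough of one recorded α-amylase lot for all twelve lines and the standard.
2. Mill everything identically, assay the lines side by side with all three plots represented, and correct for moisture.
3. Add stored normal and high-amylose reference wholemeals to every run, alongside the supplied controls.
4. Repeat the leading lines and the standard with a second lot, holding other reagents constant. Your open kit can supply it if its α-amylase lot number differs.
5. Calculate each line's ratio to the standard separately for each lot.

Step 4 matters most for your claim. One flour may respond to the lot much more than another, so the effect need not cancel in a ratio. If the ratios disagree, publish both and claim only the advantage that both support.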